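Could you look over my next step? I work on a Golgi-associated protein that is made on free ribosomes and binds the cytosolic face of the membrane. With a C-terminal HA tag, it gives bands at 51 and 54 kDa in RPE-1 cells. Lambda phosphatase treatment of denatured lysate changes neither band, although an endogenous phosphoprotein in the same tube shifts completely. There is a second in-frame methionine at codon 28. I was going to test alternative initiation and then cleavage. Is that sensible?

Yes, go ahead. A negative phosphatase result needs an extra digest when the protein is N-glycosylated, as many Golgi proteins are. Their doublets can remain until PNGase F and phosphatase are used together. Your protein, however, is made in the cytosol and stays on that side of the membrane, so it never meets the machinery that adds N-glycans in the ER lumen. There is nothing for PNGase F to remove, and your digest is reasonable evidence against phosphorylation causing the gap.

I would proceed in this order.

1. Check for damage during extraction. Lyse one dish directly in hot SDS sample buffer and compare it with your normal preparation. If the lower band disappears, improve your protease inhibition before making constructs.

2. Change methionine 28 to leucine. Starting there would remove 27 residues, or about 3 kDa, which fits your spacing. Loss of the lower band would support a second start site.

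3. Make a construct that begins at codon 28. Run it beside the wild type and the point mutant at similar expression levels. Its product should line up with the lower band if that band starts there.

4. If the lower band persists in the point mutant, investigate cleavage. Both forms retain the C-terminal tag, so any missing piece should be at the N-terminus. Use an antibody to that end, or purify both bands for mass spectrometry, and then mutate any candidate cleavage site.

5. Blot untransfected cells with an antibody that recognizes both forms. The sequence around the first start codon in your vector can affect initiation, so the endogenous protein may behave differently.

In your write-up, say that the doublet was insensitive to lambda phosphatase under conditions that dephosphorylated an internal control. That wording leaves room for resistant phosphate or phosphate that does not affect migration, and neither possibility needs to delay these experiments.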